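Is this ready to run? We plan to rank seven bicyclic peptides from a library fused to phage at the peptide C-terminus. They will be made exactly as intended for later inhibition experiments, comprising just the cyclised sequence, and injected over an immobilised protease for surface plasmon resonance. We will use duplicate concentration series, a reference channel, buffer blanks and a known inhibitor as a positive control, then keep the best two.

Discarding display hits after testing one version of each makes me ask whether that version carries anything extra. Appended groups can change binding, as when a capture tag on an RNA-seeking probe raises background, probably by clinging to unrelated RNA. Even a terminus that tolerated phage can fare badly with fluorescein, making a nanomolar peptide seem micromolar. A dye-based ranking would thus need the other label position or an unlabelled measurement.

But such interference requires an attachment, and your peptides have none. The instrument detects the binding of the same molecules you intend to use. Go ahead as written, fit the reference-subtracted responses, and keep the two with the lowest Kd.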